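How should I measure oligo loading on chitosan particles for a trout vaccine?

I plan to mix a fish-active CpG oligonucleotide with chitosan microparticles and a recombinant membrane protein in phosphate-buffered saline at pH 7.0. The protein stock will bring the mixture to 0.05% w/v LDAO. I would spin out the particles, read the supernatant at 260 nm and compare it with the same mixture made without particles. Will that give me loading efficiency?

Best answer: Only if the oligo stays dissolved without particles, which your comparison cannot tell you. In saline with 2 mM phosphate, 0.05% LDAO takes CpG 1018 out of solution with no adsorbent present, even at pH 7.0, where the liquid looks clear. Both of your tubes contain the detergent. Equal losses would cancel unnoticed, and unequal ones would shift your loading figure in either direction.

Labs differ in what they find, and the effect isn't established for other CpG sequences, so test yours:

1. Prepare replicate particle-free tubes of oligo in your buffer, with and without 0.05% LDAO.
2. Incubate and spin them exactly as you will the particles.
3. Read the supernatants at 260 nm against matching oligo-free blanks.

If the LDAO tubes fall below the others by more than replicate scatter, missing oligo cannot all be counted as loaded. Use as little LDAO as keeps your protein soluble, and confirm recovery with protein present but no particles. Once recovery is complete, calculate loading as you planned, with a detergent-free reference in every run.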